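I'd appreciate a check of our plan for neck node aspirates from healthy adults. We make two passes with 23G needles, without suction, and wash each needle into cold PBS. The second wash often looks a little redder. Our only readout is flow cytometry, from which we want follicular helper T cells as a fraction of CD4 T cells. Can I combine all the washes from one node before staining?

Most people would pool the washes, and that is right here. Keeping them apart matters when measuring soluble proteins, because those are already heavily diluted, and weaker washes dilute the best one, usually the second pass's first. You are measuring only cells, which centrifugation concentrates again regardless of wash volume.

Combine the tubes, spin at 400 g for five minutes, and lyse red cells if necessary. Count, stain, and gate on live single CD4 T cells. As usual, check for abundant monocytes, which can signal blood admixture that would lower your fraction.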